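An input sized for an easy response can leave a harder one invisible. In sparse neuron labelling, a dilute driver vector turns on a fluorescent partner. The dilution that suits the hippocampus leaves cerebellar Purkinje cells dark, probably because they need more copies to get started. With more driver, some light up.

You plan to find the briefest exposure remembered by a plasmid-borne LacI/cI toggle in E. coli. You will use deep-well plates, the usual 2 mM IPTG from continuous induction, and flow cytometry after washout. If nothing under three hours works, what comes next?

Notice that one inherited strength decides every test, so anything needing more will score as impossible.

| Neurons | Toggle |
|---|---|
| Driver amount | IPTG concentration |
| Hippocampus | Long exposure |
| Purkinje cells | Brief exposure |
| "Cannot be labelled" | "Cannot record short pulses" |

The match is in the logic only, and it warns that your minimum may be too long.

**What to learn:** Minimum pulse length depends on inducer concentration. On limited evidence, a fivefold increase can bring hours down to about half an hour.

**What to do:** Test 2, 5, 10 and 20 mM, each for 15, 30 and 60 minutes, keeping a long positive control. Confirm normal growth, wash twice, and score the fraction on after several inducer-free doublings. Quote every minimum with its dose.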